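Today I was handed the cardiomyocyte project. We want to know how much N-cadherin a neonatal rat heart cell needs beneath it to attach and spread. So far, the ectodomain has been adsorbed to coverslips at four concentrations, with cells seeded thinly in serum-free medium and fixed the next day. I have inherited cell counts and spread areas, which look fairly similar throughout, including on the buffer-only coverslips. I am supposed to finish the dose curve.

Before adding concentrations, I need to ask what holds the cells on the buffer-only glass. Even a few cells, without serum, can apparently deposit enough protein within a day to support themselves. That could hide a real cadherin response, so I cannot call the protein inactive. More coating concentrations would all sit on the same background.

Above all, I need a surface on which cadherin is the only foothold. I also need to know how many molecules are there and which way they face.

I will order glass with hexagonal arrays of roughly 5 nm gold dots, made by block copolymer micelle nanolithography, and inspect each batch by electron microscopy. Assuming one protein per dot, density per µm² is 1.155 × 10⁶/d², with spacing d in nanometers. Spacings of 30, 55, 70, 85 and 140 nm cover about 1,300 to 60 molecules/µm². I should start near the native membrane density and go down until attachment fails.

I will passivate the glass between dots with polyethylene glycol (PEG) silane so that released proteins cannot settle there. Then I will put a thiol-nitrilotriacetic acid linker on the gold and load it with nickel. The ectodomain needs a His tag at its membrane-proximal end so that it faces the cells. It goes on at 1 µg/mL in PBS overnight at 4°C, followed by five 15-minute washes before plating.

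PEG alone must stay essentially empty until fixation, and both cadherin staining and cells must stop at the pattern's edge. Laminin will be my positive control. Labs differ on how much background matters, and I am borrowing from neural cultures, so I will check it here by running bare glass beside PEG.

I will plot attachment and spreading separately and add spacings around any threshold or dip. Even a clear curve will not prove that shed proteins were responsible, since I am also changing orientation and uniformity.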